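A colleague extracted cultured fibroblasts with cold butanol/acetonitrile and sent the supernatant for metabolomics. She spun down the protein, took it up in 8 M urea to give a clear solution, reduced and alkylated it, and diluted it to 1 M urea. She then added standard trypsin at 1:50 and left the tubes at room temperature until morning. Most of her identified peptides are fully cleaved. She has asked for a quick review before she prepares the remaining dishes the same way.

Her preparation is sound. Overnight digestion at room temperature is a concern when butanol/acetonitrile has left the protein aggregated on silica beads. In that case, heat-stable rapid trypsin at 60 °C for 40–60 minutes finds roughly a quarter more proteins, and good cleavage figures can hide the shortfall. Her protein, however, was dissolved in urea before the enzyme went in, so trypsin had no bead-bound aggregate to work through. Standard trypsin works well overnight on such a solution at 1 M urea. She should process the remaining dishes as planned.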